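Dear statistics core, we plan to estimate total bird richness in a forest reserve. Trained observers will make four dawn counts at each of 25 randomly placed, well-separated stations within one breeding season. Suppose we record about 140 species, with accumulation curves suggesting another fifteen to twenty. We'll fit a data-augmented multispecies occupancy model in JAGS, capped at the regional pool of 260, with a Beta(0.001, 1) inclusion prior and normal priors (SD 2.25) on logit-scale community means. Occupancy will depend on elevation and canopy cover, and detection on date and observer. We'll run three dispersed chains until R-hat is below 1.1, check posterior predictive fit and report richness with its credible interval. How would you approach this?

My first question is whether your survey supplies what this model needs. Multispecies occupancy models with data augmentation grew up around repeated breeding bird counts, where species are identifiable, many individuals hold territories and revisits help separate absence from non-detection. Trained observers making four dawn visits within one season fit those conditions well. Some birds will move in and out of a station's range, but that mainly turns occupancy into use, which matters little for a reserve's species total.

Next I wonder whether the ceiling could drive the answer. Your accumulation curves suggest roughly 155 to 160 species, leaving about a hundred spare places below 260. Such curves can run low, but truncation looks unlikely with that margin, and the regional pool is a meaningful limit.

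The Beta(0.001, 1) prior looks alarming because it piles its mass near zero. However, 140 observed species rule that region out, and over the remaining range it weights richness approximately by its reciprocal. That is only a gentle downward pull. An SD of 2.25 on the logit means is also reasonable, allowing a wide range of probabilities without concentrating them at zero and one.

Could 25 stations be too few? Individual responses to elevation and canopy will be imprecise, but species share information through the community distributions, and your target is the total. Random placement supports inference to the reserve, separation limits shared detections, and date and observer cover the obvious influences on detection. Very elusive birds, especially strictly nocturnal ones, remain poorly represented, which is the ordinary scope of a dawn survey. With roughly nine tenths of the apparent total already recorded, the extrapolation is modest. Dispersed chains and predictive checks address poor mixing and gross misfit.

I would go ahead as planned. I am fairly confident that none of these risks warrants changing the design or the analysis.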